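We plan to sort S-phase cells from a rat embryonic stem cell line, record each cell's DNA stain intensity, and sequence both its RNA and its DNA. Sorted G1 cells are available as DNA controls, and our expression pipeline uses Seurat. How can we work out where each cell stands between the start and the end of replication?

A cell that has copied a fraction f of its genome holds 1 + f times the G1 amount of DNA. DNA therefore measures progress directly.

Seurat instead computes S and G2/M expression scores relative to the dataset, assigning G1 whenever both are negative. That label requires no evidence of G1. In DNA-verified S-phase CBMS1 mouse embryonic stem cells scored alone, most cells receive it, while the scarce S and G2/M calls mark early and late S. Rat cells may behave differently, so score yours and look for frequent G1 calls at mid-S DNA content.

One workable ordering follows from estimating f:

1. Sequence about four million DNA reads per cell.
2. Call replicated 40–80 kb bins by copy number against G1 controls, excluding X and abnormal chromosomes.
3. Calculate f as replicated bins divided by all retained bins.
4. For cells 10–90% replicated, fit each gene's log expression against 100f with a generalized additive model.
5. Select markers at a false discovery rate of 0.01–0.05, and validate them in independent rat embryonic stem cell data.

Wherever a label contradicts f, place the cell by f.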